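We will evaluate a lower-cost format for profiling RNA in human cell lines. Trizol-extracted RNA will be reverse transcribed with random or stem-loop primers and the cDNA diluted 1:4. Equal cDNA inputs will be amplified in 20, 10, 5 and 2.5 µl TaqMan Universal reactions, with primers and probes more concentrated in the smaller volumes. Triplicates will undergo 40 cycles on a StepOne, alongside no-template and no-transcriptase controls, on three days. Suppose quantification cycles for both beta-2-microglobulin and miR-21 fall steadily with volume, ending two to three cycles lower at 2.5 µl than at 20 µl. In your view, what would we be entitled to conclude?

The key detail is that the same amount of cDNA goes into progressively less liquid. Moving from 20 to 2.5 µl concentrates the template eightfold. Because the ROX-normalized signal tracks the concentration of cleaved probe, each halving of volume should bring the threshold crossing about one cycle earlier, or three cycles overall. The proposed result is close to that prediction.

Could a change in amplification efficiency be responsible instead? Gaining two to three cycles out of roughly 25 would require efficiency to rise from, for example, 85% to about 100%. Established TaqMan assays ordinarily run near that ceiling already, and concentration alone accounts for the whole shift. A slight efficiency loss or the altered probe concentration might explain a gain of two cycles instead of three, but neither would overturn the interpretation, particularly with a steady trend in both assays.

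Provided the controls are clean and replicates agree across the three days, you could conclude that both assays work down to 2.5 µl and reach threshold earlier from the same cDNA input, as expected from concentrating it. That uses one eighth of the master mix, with smaller savings on primers and probes. It also suggests that roughly four to eight times less cDNA would give the quantification cycles you now obtain at 20 µl. The result supports adopting the cheaper format for these targets, keeping volume constant among the samples being compared.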